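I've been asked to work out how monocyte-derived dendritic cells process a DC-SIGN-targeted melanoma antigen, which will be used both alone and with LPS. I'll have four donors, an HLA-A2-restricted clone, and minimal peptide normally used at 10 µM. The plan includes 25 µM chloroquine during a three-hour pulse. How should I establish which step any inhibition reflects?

My instinct is to bypass processing with peptide and call everything else intact if the clone responds. But that rests on a single large input, and an output already at its limit can absorb a considerable loss unnoticed. I remember that heavy interferon priming hides a kinase's ability to keep defence proteins off parasite vacuoles, possibly by swamping it with target.

My peptide would probably swamp the clone similarly, whereas processed antigen is scarce. Any shortage of presenting molecules could then look like a processing block, and I'd give acidification too much credit.

Chloroquine at this exposure can in fact lower surface HLA-A2 with the peptide control unaffected, though the evidence is slight. I'll stain HLA-A2 after every inhibitor under assay conditions, and titrate peptide down to the antigen's response. For routes I'll rely on drugs that preserve HLA-A2: epoxomicin, MG132 and a cathepsin S inhibitor. Since TLR4 stimulation can make presentation proteasome-dependent, I'll interpret panels with and without simultaneous 100 ng/ml LPS separately.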